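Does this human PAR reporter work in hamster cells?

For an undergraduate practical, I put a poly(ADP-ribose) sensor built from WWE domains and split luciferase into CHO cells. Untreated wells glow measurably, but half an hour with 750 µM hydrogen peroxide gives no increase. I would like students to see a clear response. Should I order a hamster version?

Your reading depends both on PAR joining the luciferase halves and on the resulting enzyme producing light. Heavy peroxide treatment suppresses that light even when PAR is present, so your construct may be fine.

Try 12.5, 25 and 50 µM, the usual rising range at 30 minutes. CHO cells may differ, so extend the series two doublings each way. Give the same doses to cells expressing the matched, nonbinding WWE mutant R163A. Plot treated/vehicle means for both, and give students a dose where only the intact sensor climbs.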